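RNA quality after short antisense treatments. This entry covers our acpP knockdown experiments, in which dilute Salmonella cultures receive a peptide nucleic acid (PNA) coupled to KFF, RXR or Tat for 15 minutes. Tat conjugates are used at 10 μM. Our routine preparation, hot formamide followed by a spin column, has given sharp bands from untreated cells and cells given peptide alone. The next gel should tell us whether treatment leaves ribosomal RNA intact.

1. Validate extraction on cells treated with each intact conjugate, including scrambled versions. After Tat-PNA treatment, hot formamide can markedly shift 23S and 16S bands despite column cleanup. Free Tat and other carriers can miss this.
2. Split each culture between formamide and lysozyme lysis (0.5 mg/mL in TE, five minutes, room temperature). Use identical columns so that only lysis differs.
3. Run equal amounts beside untreated RNA on a denaturing gel. If only formamide shifts the bands, adopt lysozyme throughout, because the extraction caused the shift.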